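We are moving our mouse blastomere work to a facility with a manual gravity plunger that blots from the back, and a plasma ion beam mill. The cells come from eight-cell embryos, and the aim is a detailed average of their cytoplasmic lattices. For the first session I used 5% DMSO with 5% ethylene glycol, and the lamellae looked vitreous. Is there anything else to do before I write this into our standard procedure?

Yes, find out how far you can reduce those concentrations. A first success shows only that you are somewhere above the vitrification threshold. Anything beyond it costs the contrast you need for aligning particles, whichever instrument cuts the lamellae.

Your reference is 2.33% of each agent, which reliably vitrifies isolated 6/8-cell blastomeres and is about a third of the 7.5% used for whole embryos. At 1.75%, vitrification falls short. Your plunger may blot and cool differently, so locate its threshold directly.

1. Prepare final concentrations of 1.75%, 2.33%, 3% and 3.5% of each in KSOM.
2. Give the cells 3 minutes at 1.75%, then 3 minutes at their final concentration.
3. Keep blotting constant and cells well separated, aiming to plunge within ten minutes of beginning dissociation.
4. Inspect lamellae from several cells and grids per condition, and write down the lowest dose that is consistently vitreous.

There is no firm figure for the improvement to expect. Measure it against your 5% grids, using the same microscope, defocus and lamella thickness.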